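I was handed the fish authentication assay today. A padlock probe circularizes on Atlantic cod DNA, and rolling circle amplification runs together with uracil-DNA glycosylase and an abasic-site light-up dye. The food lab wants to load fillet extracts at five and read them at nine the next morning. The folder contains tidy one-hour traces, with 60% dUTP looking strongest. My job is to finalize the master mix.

I need the winner at sixteen hours, and these traces stop before the order is likely to flip. Heavy substitution leads for around 100 minutes, but under roughly 2% should be brighter by morning. I'll pencil in 1%, though support for that number is limited and our probe may differ. Tonight I'll run 0, 0.5, 1, 2, 10, 60 and 100%, with dUTP plus dTTP fixed at 1 mM, logging throughout. I'll subtract the zero, judge at nine, go lower if 0.5% wins, and repeat the best with its neighbors.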